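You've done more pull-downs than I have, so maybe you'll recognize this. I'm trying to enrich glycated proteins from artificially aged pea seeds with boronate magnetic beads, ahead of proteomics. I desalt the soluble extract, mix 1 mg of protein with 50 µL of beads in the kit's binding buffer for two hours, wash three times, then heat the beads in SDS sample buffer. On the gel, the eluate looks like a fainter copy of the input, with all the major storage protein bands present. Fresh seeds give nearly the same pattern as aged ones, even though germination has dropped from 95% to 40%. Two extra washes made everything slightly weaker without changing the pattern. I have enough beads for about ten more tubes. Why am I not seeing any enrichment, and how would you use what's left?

Most likely, heating in SDS releases storage proteins stuck nonspecifically to the beads, swamping the glycated fraction. Elute instead with 400 mM sorbitol in binding buffer for 30 minutes, moving the beads to a clean tube first.

Spend four tubes on aged extract, comparing kit buffer against 50 mM HEPES, pH 8.5, with 2 M urea and 0.1% CHAPS, each with and without 200 mM sorbitol during binding. Salt and magnesium can make acidic proteins stick to boronate columns and might do so on beads, so add salt to the HEPES buffer only if the globulins need it to stay dissolved. Silver stain the eluates, and run a subsequent SDS strip alongside. Bands that sorbitol competes away indicate specific binding.

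Use the remaining six for three fresh and three aged extracts under the better condition. If neither shows competition, digest those extracts and enrich peptides instead, eluting with dilute formic acid. Storage proteins may be glycated even in fresh seeds, so differences may only show at individual sites.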